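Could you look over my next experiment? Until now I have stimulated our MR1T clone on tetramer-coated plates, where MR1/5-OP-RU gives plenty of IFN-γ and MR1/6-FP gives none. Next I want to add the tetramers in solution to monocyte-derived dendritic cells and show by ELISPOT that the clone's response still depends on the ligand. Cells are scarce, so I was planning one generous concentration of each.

Spend some of those cells on a titration, because a generous dose is where your control is most likely to fail. Dendritic cells internalize the tetramer and can reload its cargo onto their own MR1, which your coated plates never tested. In their presence, concentrated MR1/6-FP can stimulate. Nobody knows why, and the finding comes from a single clone, so yours needs checking.

Run the two reagents side by side from around 0.01 pM up to the dose you had in mind. Include wells with both cell types and no tetramer, and judge each 6-FP concentration against those. Graph the two series separately. Expect 5-OP-RU to reach half its maximum near or below 1 pM, while 6-FP may lie flat and then lift at the end.

Do the main experiment where 5-OP-RU is convincing but still climbing and 6-FP matches the no-tetramer wells. If the control lifts, report where, then retest it on coated plates, without dendritic cells, and with anti-MR1 or isotype antibody over several doses.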